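A cell sorter is meant to put one white blood cell in each well for RNA sequencing. Yet many mouse wells contain haemoglobin transcripts, even after washing and selection for a single nucleus. Small red cells, which lack nuclei, probably ride along unseen. Delivering one object does not guarantee delivering one individual.

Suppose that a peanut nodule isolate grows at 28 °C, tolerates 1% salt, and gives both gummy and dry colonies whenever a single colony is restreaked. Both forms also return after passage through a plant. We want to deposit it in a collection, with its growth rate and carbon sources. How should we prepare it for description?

The description would rest on a visible object being descended from one individual. Whenever individuals travel together through a separation, their combined properties get credited to one of them.

| Sorting | Streaking |
|---|---|
| One well | One colony |
| Probable red-cell passenger | Possible second bacterium |
| Well passes quality control | Culture forms nodules |
| Two cells' transcripts in one profile | Two organisms' traits in one description |

We could therefore deposit two organisms as one variable strain. Sequencers can adjust for their passenger statistically, but a collection needs the partners physically parted.

Recurring colony types do not establish dimorphism. In soybean isolates, different bacteria can stay together through streaking, probably as clumps, and can share nodules. For peanut this is a suspicion to test. Suspend one colony in buffer with sodium deoxycholate, choosing from a dilute series a concentration that both types survive. Vortex at maximum speed for five minutes, dilution-plate, and incubate for at least a week. Pick several colonies of each type, and deposit the lines separately if they breed true and differ genetically.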